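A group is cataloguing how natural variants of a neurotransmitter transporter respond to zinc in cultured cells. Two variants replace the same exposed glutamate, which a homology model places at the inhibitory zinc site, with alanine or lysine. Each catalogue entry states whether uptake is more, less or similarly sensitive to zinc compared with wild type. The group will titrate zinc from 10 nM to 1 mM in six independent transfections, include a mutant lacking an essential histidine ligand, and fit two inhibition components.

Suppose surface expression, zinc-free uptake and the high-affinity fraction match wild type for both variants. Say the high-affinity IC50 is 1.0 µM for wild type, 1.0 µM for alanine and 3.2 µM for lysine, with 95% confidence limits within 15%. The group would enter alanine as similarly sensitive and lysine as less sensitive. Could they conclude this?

An IC50 drawn from a two-component fit can move because the components trade off against each other, so I care whether the same share of uptake is being described in each case. Here the high-affinity fractions match, and both 1.0 and 3.2 µM lie at least a hundredfold from either end of the titration. Matching surface expression and zinc-free uptake also leave me little reason to suspect that a variant is mostly trapped inside the cell, or so weak that background uptake distorts its curve.

Could scatter account for the difference? Taking the confidence limits at their least favourable extremes, I get about 2.7 µM for lysine against 1.15 µM for wild type, still well over twofold, from six independent transfections. The same arithmetic puts alanine between roughly 0.74 and 1.35 times wild type, which is narrow enough to be positive evidence of similarity. Buffer components can bind zinc, so the free concentrations may be below those added, but in a shared assay that would affect all three proteins and preserve their order.

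The alanine result is surprising if this glutamate binds zinc directly, since removing a ligand should usually weaken binding. Perhaps the residue only lies near the site, where lysine's positive charge repels zinc, or perhaps lysine shifts the transporter towards a conformation that binds zinc less well. The homology model cannot settle that, and the histidine mutant tests whether high-affinity inhibition depends on the known site, without establishing what the glutamate does. This would trouble me if the entries named zinc ligands. They state only how uptake responds to zinc, however, and under either mechanism it takes about three times as much to inhibit the lysine variant's high-affinity component by half.

I am confident that the measurements support both entries for these assay conditions, and further experiments on mechanism would not alter them. The group should enter alanine as similarly sensitive and lysine as less sensitive, as planned.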